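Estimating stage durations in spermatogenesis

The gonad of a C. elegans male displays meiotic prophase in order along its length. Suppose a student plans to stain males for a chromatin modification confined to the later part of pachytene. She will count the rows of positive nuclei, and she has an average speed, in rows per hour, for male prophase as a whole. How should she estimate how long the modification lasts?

An overall average can hide regional differences. In hermaphrodites, nuclei cover about 1.2 rows per hour leaving the transition zone, 0.8 from mid-pachytene and 0.57 in late pachytene, making the later passage about 1.5 times as long as the customary row per hour implies. These figures are not established for males, but they are a reason to measure locally. Photoconvert a narrow band at the start of the region in five or more Dendra2::H2B males. Record its distance from pachytene's end, and recount while it remains within pachytene. Then calculate duration as stained rows × elapsed hours ÷ rows moved.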